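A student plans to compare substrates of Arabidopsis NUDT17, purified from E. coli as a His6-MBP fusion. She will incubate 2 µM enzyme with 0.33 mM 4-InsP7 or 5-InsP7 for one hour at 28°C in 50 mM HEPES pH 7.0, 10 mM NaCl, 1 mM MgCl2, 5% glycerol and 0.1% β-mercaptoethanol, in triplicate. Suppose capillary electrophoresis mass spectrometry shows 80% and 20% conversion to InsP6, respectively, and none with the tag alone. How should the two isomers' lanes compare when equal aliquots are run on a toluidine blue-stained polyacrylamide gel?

A high-percentage polyacrylamide gel separates these compounds mainly by phosphate number, with InsP6 running ahead of InsP7. Removing the terminal phosphate from either isomer gives the same InsP6, so the product bands should align. The measured conversions leave about 0.066 mM InsP7 and 0.264 mM InsP6 in the 4-InsP7 reaction, and the reverse in the 5-InsP7 reaction.

Low salt and 28°C could influence the enzyme's preference, since binding of such charged substrates depends on ionic conditions. That could matter when comparing with an assay at 150 mM NaCl and 37°C. Here, however, the gel and mass spectrometer examine the same reactions, so any such effect is already included in the 80% and 20% figures.

Toluidine blue can also stain more highly phosphorylated species more strongly per mole. Reversing the dominant band within a lane would require more than a fourfold difference, which is unlikely from one additional phosphate. Comparing InsP6 between lanes avoids the issue altogether. A 20 µL aliquot would contain about 5.3 nmol of the major species and 1.3 nmol of the minor one, which should be enough to see both.

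The 4-InsP7 lane should therefore show a strong, faster InsP6 band with a faint residual InsP7 band above it. The 5-InsP7 lane should show a strong InsP7 band and a faint InsP6 band. The product should be roughly four times as intense in the 4-InsP7 lane, within the stain's linear range, while tag-only lanes should retain their starting InsP7. The gel should agree with mass spectrometry that 4-InsP7 is the better substrate under these conditions.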